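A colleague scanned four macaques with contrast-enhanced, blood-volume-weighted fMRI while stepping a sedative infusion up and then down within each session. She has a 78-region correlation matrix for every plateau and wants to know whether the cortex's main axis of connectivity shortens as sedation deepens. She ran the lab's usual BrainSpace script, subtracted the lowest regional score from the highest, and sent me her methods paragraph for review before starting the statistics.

Make cosine similarity at 10% density, with alpha 0.5, the primary diffusion embedding, and commit to it before comparing plateaus. Alongside it, run normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1.

Your script uses only normalized angle at 10%, which can miss a real contraction in so coarse an atlas. Each region keeps about eight connections, and the kernel then squeezes their similarities together. Both operations apply to blood-volume data just as they do to BOLD, although their responsibility for missed effects is unproven. Varying alpha is unlikely to help.

Confirm that each affinity graph is connected, since fragmentation can inflate the range. If any graph splits, raise density for every plateau. Compare doses within animals under identical settings, and report standardized effect sizes for all variants, whatever their p-values.

The evidence favouring cosine is thin, so use your descending doses as a check. Across settings, a range that narrows with sedation should widen as the animals rouse.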